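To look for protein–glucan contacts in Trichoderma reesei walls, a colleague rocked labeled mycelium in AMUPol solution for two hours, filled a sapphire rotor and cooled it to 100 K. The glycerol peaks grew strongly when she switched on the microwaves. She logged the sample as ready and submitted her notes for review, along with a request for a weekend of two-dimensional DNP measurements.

Enhanced solvent peaks can accompany completely unenhanced fungal walls, probably because mixing alone leaves the radical outside the dense polymers. Longer rocking is no remedy. Before taking the weekend, she should grind about 5 mg of mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol (d8-glycerol/D2O/H2O, 60:30:10 by volume). She should then measure the microwave on/off ratio on the wall's anomeric carbons at 99–105 ppm. Roughly 30 is a reasonable target, though support across species is thin. If only glycerol gains, she should regrind.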